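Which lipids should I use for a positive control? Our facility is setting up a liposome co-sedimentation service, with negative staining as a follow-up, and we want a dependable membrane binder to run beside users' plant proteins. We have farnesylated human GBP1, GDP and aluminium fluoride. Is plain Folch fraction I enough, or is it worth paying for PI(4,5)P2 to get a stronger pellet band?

Activated GBP1 pellets even without liposomes, so a strong band cannot demonstrate binding. With Folch, it mainly assembles into free discs and stacks, and extra charge from PI(4,5)P2 or phosphatidylserine does not change that. Spend the money on brain polar lipid extract, or supplement Folch with 25% cholesterol.

Reports are mixed, so validate your batch. Put Alexa Fluor 488 near GBP1's C-terminus and 0.5% rhodamine-PE in the liposomes. Adopt the control only if activation raises FRET and staining shows fringed vesicles, distinct from the particles in a lipid-free reaction.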